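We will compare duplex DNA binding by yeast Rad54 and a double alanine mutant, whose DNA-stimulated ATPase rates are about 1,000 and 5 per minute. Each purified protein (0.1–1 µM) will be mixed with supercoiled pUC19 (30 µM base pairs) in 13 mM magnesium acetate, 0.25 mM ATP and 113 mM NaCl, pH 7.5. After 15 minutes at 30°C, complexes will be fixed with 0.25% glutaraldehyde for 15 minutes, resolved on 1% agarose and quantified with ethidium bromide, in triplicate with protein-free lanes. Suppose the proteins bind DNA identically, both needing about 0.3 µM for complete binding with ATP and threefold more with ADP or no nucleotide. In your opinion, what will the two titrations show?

The mutant will probably appear to bind about threefold more tightly, shifting the plasmid completely near 0.3 µM while the wild type needs about 0.9–1 µM. That difference would be an artefact of ATP depletion.

The reaction contains only 250 µM ATP. At 1,000 turnovers per minute, 0.3 µM wild-type Rad54 initially consumes roughly 300 µM per minute, and even 0.1 µM consumes roughly 100 µM per minute. Hydrolysis will slow as ATP falls and ADP accumulates, but 15 minutes is ample to use up most of it across the titration. The wild type will therefore be fixed in its weaker, ADP-bound or nucleotide-free state, provided that its complexes re-equilibrate within minutes.

By contrast, 0.3 µM mutant uses only about 23 µM ATP in 15 minutes, and 1 µM uses about 75 µM. It retains roughly 70% or more of its ATP and should bind in the tighter state. Glutaraldehyde will capture this difference, and triplicates will simply reproduce it.

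The comparison needs matched nucleotide conditions. Use several millimolar ATP with a regenerating system and a shorter incubation, and confirm that ATP remains at fixation. Capacity matters, because 1 µM wild type could turn over roughly 15 mM in 15 minutes. Parallel titrations with ADP or no nucleotide would provide a simple control. With ATP maintained, both curves should reach complete binding near 0.3 µM.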